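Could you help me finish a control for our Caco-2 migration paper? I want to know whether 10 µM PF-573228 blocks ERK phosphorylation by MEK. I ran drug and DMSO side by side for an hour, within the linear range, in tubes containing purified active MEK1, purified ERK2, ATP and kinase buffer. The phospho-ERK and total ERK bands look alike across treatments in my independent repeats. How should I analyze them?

In living Caco-2 cells, this inhibitor can elevate phospho-ERK at both one hour and one day while reducing FAK phosphorylation and migration. Other cells respond differently, so cultures need their own early and late checks.

Your tubes, however, contain neither FAK nor a cellular network to produce that response. The ordinary endpoint comparison is right. Divide phospho-ERK by total ERK, normalize to the paired DMSO reaction, and report the confidence interval. A narrow interval around one means that this concentration does not appreciably inhibit MEK1 under your assay conditions.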